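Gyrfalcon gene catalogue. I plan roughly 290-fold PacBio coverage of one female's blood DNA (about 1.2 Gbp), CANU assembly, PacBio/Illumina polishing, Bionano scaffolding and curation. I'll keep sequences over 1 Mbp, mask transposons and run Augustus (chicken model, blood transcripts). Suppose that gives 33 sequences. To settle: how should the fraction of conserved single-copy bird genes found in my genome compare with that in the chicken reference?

Coverage is not limiting. At 290-fold, there are about 350 Gbp of reads, and even the Z and W chromosomes, each present once in a female, receive about 145-fold. Long reads span most bird repeats, and the two polishing steps should remove most of the small insertions and deletions that would otherwise break reading frames.

The step to think about is the 1 Mbp cutoff. Could it discard enough genes to lower the score substantially? A conserved bird set contains roughly 8,000 genes, so a five-point drop would require losing about 400 of them. With this depth, most unique sequence should already lie in multi-megabase contigs, and the cutoff comes after Bionano scaffolding and curation have joined more pieces. The leftovers should be mainly repeats and alternative haplotypes. Thirty-three sequences for a bird with about 26 chromosome pairs is consistent with a nearly chromosome-level assembly.

Some GC-rich, gene-dense microchromosome fragments may still be lost. However, conserved single-copy sets are built from genes recovered in nearly all of the bird assemblies used to define them, so the hardest regions contribute few of the genes being counted. I would expect this loss to cost a point or two at most, as a rough estimate.

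For the comparison, I will run BUSCO directly on both genome sequences with the same version and bird gene set. That search makes its own gene predictions, so the score will not depend on how well my chicken-trained Augustus run or blood transcripts capture each gene.

The gyrfalcon fraction should be about the same as that of the chicken reference, with roughly 95% or more of the genes complete in each and nearly all of those present as single copies.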